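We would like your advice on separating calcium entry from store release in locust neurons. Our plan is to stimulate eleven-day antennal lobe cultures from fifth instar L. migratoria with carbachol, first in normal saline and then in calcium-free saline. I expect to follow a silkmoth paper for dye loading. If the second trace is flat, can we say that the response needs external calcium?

You can read that trace only once you know the indicator was working. In cultures of migratory locust neurons, several routine AM esters provide too little cytosolic signal to be useful. Copying the silkmoth method could therefore leave you with flat records in both salines, whatever the source of calcium.

Build the experiment around Cal-520 AM, which has been used successfully in your cells. Give them 10 minutes in L15 supplemented with 10 mM HEPES (pH 7.3), followed by 90 minutes at 30 °C in that solution with 8 µM dye.

Apply carbachol in normal saline, in calcium-free saline and again after restoring calcium. Then add the ionophore calcimycin at 5 µM, keeping calcium in the bath so that it has a supply to carry into the cells. Clear brightening verifies that the dye senses calcium, but does not exclude a small, missed release from stores.

Where the carbachol signal disappears, returns with calcium and is followed by a good ionophore response, conclude that the detectable response depends on external calcium.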